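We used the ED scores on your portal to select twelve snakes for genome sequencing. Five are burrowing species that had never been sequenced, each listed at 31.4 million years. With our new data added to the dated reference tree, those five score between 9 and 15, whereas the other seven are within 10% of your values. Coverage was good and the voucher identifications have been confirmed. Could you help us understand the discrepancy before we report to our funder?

The 31.4 was almost certainly an estimate made without sequence data, so your values are the better ones to report. Unsequenced species are usually given an imputed score or placed by taxonomy. Assigning a genus or family mean, or attaching several at one unresolved node, gives identical, often inflated, scores. Your data probably revealed closer relatives, while the agreement for the other seven argues against a calculation problem.

To confirm, look for the five in the original reference tree. If absent, their scores were filled in afterwards, and if they share one node, unresolved placement explains it. Send us the names, download date and your tree so we can trace the entries and method. Imputation can also run low, and its bias is inconsistent, so check other imputed snakes by recalculating on dated trees with missing species placed by taxonomy.

You can then tell your funder that selection used the available estimates and that sequencing provided the first sequence-based scores for these five, ideally quoted with dating uncertainty.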